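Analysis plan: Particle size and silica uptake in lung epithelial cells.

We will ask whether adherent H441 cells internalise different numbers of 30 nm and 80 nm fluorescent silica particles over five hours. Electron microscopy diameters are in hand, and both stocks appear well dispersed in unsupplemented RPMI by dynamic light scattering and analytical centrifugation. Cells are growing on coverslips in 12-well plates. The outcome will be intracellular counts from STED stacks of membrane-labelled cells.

All exposures will contain 10% fetal bovine serum, because this choice determines whether counting is possible. Our dispersion measurements cannot reveal events at cell surfaces, where serum-free silica can build micrometre-sized agglomerates that survive washing. Such masses saturate avalanche photodiodes and lack the intensity minima needed for segmentation. Weaker excitation would sacrifice single particles.

1. We will match number concentrations using N = C/(ρπd³/6), where C is mass concentration, d is the electron microscopy diameter and ρ is 1.8 g/cm³. A target of 9 × 10¹⁰ particles/mL requires about 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm.
2. Each well will receive 1 mL of stock freshly diluted in complete medium. After five hours at 37 °C under the usual CO₂, cells will be washed twice and fixed.
3. A pilot coverslip for each size will decide whether we proceed. We will require discrete spots without large surface clumps, and otherwise repeat at a lower matched dose. Light scattering cannot replace this check, since serum proteins mask small particles. Support for these conditions comes from one cell line and one exposure time, which makes our own pilot essential. Lactate dehydrogenase release will be used to check membrane integrity.
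4. Whole-cell stacks will use 30 nm pixels and 130 nm steps. After deconvolution, Otsu thresholding and watershed splitting, we will retain objects entirely within the filled membrane outline.
5. Objects per cell will be the primary result, because one spot may contain several particles, especially at 30 nm. For agglomerates of width w, we will separately give chain, sheet and sphere estimates of w/d, 0.91(w/d)² and 0.74(w/d)³ particles. These ranges are rough, as blur inflates widths and bleaching hides dim particles.

Our conclusions will apply to uptake in the presence of serum.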